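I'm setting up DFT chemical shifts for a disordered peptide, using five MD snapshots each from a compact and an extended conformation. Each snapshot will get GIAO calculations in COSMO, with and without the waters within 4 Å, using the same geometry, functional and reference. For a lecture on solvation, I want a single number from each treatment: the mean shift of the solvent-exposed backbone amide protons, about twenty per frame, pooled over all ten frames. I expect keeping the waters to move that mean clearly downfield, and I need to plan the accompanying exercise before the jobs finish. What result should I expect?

The comparison turns on what each treatment gives an exposed amide proton. COSMO supplies bulk polarization but represents a directional hydrogen bond poorly. Keeping nearby waters places an oxygen roughly 2 Å from many of these protons, polarizing the NH bond and adding short-range electronic effects that deshield the nucleus. The starting expectation is therefore a downfield change.

Cutting out the cluster could weaken that effect if it discarded the relevant waters, but 4 Å comfortably includes direct hydrogen bond partners. Waters at the edge lose neighbours, although the surrounding continuum partly compensates. Protons already bonded to peptide carbonyls would respond much less, especially in the compact frames, but selecting exposed amides largely removes them.

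In the shielding calculation, force field geometries and the functional can bias absolute shifts. Both treatments share these, so much of that error cancels, and the common reference cancels exactly. The MD hydrogen bond distances and the extra basis functions on water will influence the size of the difference, but are very unlikely to reverse it.

Finally, pooling could hide an effect whose sign varied among sites. Here, well bonded protons should move strongly downfield and momentarily unbonded ones only slightly, leaving little to cancel. Ten frames would not converge individual residue shifts, but about two hundred paired values, even though correlated, should readily establish the direction of the mean.

The mean with explicit waters should thus lie clearly downfield of the mean from COSMO alone, probably by around 1 to 2 ppm. The direction is highly likely, while the magnitude is a rough estimate. The exercise can be planned as intended, around why a continuum misses much of the effect of hydrogen bonding.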